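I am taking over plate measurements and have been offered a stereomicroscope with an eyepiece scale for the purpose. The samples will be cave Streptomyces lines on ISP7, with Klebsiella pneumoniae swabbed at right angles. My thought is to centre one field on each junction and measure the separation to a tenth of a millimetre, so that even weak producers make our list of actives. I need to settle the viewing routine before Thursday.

One field at the junction could give me a very precise zero for an active isolate. On ISP7, K. pneumoniae grows close to some cave Streptomyces while being partly or completely inhibited farther down the streak. That stretch could lie wholly outside my field of view, and finer measurement at the edge would never reveal it.

So I need coverage first. I'll ask for a matching ISP7 plate with an inactive isolate, swabbed from the same suspension and incubated with the others. At the lowest magnification, I'll move through overlapping fields from the producer to the end of each streak, comparing with the control at the same distances under the same light. Wherever growth is missing or impaired, I'll note which it is and measure both boundaries from the producer's edge. The eyepiece scale is still useful for a simple narrow gap that starts at the line.

Thursday's routine will be a full pass along every streak, and an isolate with a distant inhibited zone goes on the active list even when the junction shows no separation.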